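When a ribosome-bound GTPase such as EF-G sees both GTP and the non-hydrolyzable analog GDPNP, raising the analog:GTP ratio can make stalls several times longer as well as more common. Anyone who assumes that the ratio sets only their frequency can mistake a condition-dependent dwell for an intrinsic lifetime.

Escape depends on the free nucleotide mix while EF-G stays bound. The likely mechanism is that GDPNP slowly leaves the pocket, and GTP enters and is hydrolyzed. Fitting could exaggerate the trend at low ratios, where rare stalls can merge with the slow tail of normal release.

In general, a complex that ends independently of free nucleotide has the same lifetime at every ratio. A shift that survives checks for fitting artifacts means that the lifetime is not intrinsic.

The effect is known for labeled EF-G(S73C) on E. coli MRE600 ribosomes. Its size and timescale shouldn't be assumed for another enzyme or analog. By default, report both nucleotide concentrations with any lifetime, and add a second, well-separated ratio, such as 3:1 alongside 1:2.

For a fuller titration, this is a workable recipe:

1. Vary GDPNP:GTP from 1:9 to 3:1 at constant total nucleotide and illumination, with a GTP-only control. Expect the lowest ratio to constrain the slow lifetime poorly.
2. Measure the bleaching lifetime, since bleaching shortens long dwells and can hide the trend. If dwells approach it, first try dimming the illumination until the bleaching lifetime is about ten times the longest expected dwell. Treat truncated events as censored.
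3. If you have a stepping readout, time release from the step and analyze visits without a step separately, because with EF-G they stay short and dilute the slow fraction. Confirm that fluorescence is continuous during stalls, since gaps could mean protein replacement.
4. Fit each condition to two exponentials by maximum likelihood, leaving both the slow lifetime and its fraction free.

If your conclusion hangs on the lifetime, check for a fitting artifact. Take two ratios that both give plenty of stalls, fix the normal-release components from the GTP-only data, and compare fits with shared and separate stall lifetimes.

In analog-only, single-turnover experiments, rescue by GTP cannot occur, so the usual reading of GDPNP as blocking hydrolysis is right. One ratio that gives plenty of stalls is enough if you ask only which step the analog delays.

Otherwise, let the comparison decide. If a shared lifetime fits well and is far shorter than the bleaching lifetime, use it within the tested range. If the lifetime rises with the ratio, report it separately for each ratio and lengthen your recordings to capture the longest stalls.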